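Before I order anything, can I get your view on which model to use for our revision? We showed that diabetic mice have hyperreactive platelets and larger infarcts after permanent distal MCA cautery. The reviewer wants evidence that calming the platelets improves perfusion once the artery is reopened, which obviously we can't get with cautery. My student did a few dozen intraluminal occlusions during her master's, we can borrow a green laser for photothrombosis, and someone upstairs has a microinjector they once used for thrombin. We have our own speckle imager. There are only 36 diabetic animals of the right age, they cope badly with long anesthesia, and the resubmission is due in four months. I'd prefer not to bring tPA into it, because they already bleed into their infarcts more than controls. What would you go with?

I'd go with the filament. It reopens the artery on demand without tPA, can produce platelet-dependent microvascular obstruction, and your student knows it. Standard photothrombosis reperfuses poorly, and thrombin clots reopen unpredictably without lysis.

Start with 30 minutes of occlusion, since diabetic mice swell, bleed and die more with an hour. Use silicone-coated filaments sized to their weight, usually 0.21 to 0.23 mm, and wake them in a warm box during occlusion. Have your student refresh on ordinary mice, then pilot six diabetics. That leaves 15 per arm, perhaps 11 or 12 after losses.

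Check reflow in the first three, since withdrawal alone can restore most flow and hide a drug benefit. If it does, try platelet-activating collagen in the other three. Dip heat-blunted 6-0 nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by batch weighing. This can enlarge infarcts and is unproven in diabetics or at 30 minutes, so confirm a sustained deficit and acceptable survival.

Randomize and dose blind at reperfusion. Make speckle perfusion the primary endpoint, imaging briefly through the intact skull at baseline, during occlusion, just after reopening, and at about two and 24 hours. Express it relative to the other hemisphere, record glucose and score hemorrhage. If the inhibitor is still undecided, GPVI or GPIb blockade causes less intracranial bleeding in mice than GPIIb/IIIa blockade. Fluids and softened food will help survival.

If pilot mortality is too high, compress the distal MCA temporarily with a microclip or blunt micropipette through your usual craniotomy. Survival is better and it matches your original territory, but it usually means continuous anesthesia.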